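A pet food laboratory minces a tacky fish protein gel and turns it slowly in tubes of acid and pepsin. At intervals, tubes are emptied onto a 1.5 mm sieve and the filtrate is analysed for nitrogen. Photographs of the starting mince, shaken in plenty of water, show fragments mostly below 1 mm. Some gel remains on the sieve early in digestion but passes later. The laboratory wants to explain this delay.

Question 1. Why might the photographs predict passage poorly?

They show separated, undigested fragments. Tacky pieces can form clumps that survive slow turning, and the sieve retains each clump whole, however fine its components.

Question 2. What should be measured instead?

Image the undisturbed digest first. At each time, gently empty a spare tube into a wide dish and photograph it straight away, adding nothing. Tilt it to find joined pieces, and measure them whole with watershed splitting off. Use d = 2√(area/π) and report the proportion of area in objects above 1.5 mm. Then disperse and rephotograph. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. Because this comparison is untested, pilot it with a nonsticky gel to gauge overlap.

Question 3. Does late passage prove further proteolysis?

No, because clumps may simply have separated. Check whether the early residue disperses into fragments smaller than the openings, and follow free amino groups and pH alongside passage.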